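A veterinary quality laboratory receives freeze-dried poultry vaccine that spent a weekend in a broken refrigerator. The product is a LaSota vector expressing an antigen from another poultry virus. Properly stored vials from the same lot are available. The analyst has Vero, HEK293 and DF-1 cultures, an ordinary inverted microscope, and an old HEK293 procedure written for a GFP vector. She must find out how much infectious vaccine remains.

**Question 1. Which cells should she use, and why?**

She should start with adherent Vero in serum-free VP-SFM, where infection tends to produce recognizable aggregates and a broken monolayer. DF-1 may look unaffected despite coming from chickens. HEK293 may show only single rounded cells, even if the GFP vector was easy to read. Missed infections would make good vaccine appear weak.

**Question 2. How does she obtain the titers?**

She seeds 15,000 cells per well in 100 µL of VP-SFM supplemented with glutamine. The following day, she replaces this with 100 µL of reconstituted vaccine in tenfold dilutions, eight wells each, containing 1 µg/mL TPCK-trypsin. Mocks receive equal trypsin, and properly stored vaccine is the positive control. She incubates at 37°C and examines the plates on days 4 and 7, counting wells with aggregates or disruption that mocks lack.

She then applies log10(TCID50/mL) = x + d(S − 0.5) − log10(V). Here x is the log10 reciprocal of the last fully positive dilution, d is 1 for tenfold steps, S totals the positive fractions from that dilution onward, inclusive, and V is 0.1 mL. One missed well costs 0.125 log10.

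**Question 3. What should she check before comparing the vials?**

Few constructs support this recommendation, and the roles of cells and medium have not been separated. She should titrate the properly stored vaccine on triplicate plates across candidate cells and media, favoring early, clear damage, the highest titer and healthy mocks. Variation of roughly a third is normal, so small differences between vials mean little.

To check her scoring, she adds 100 µL of Alamar blue diluted 1:10 in PBS, waits four hours, and subtracts absorbance at 600 nm from that at 570 nm. Infected wells stay blue and read low, so her cutoff goes below every mock. Confirming antigen expression requires a separate antigen-specific assay.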